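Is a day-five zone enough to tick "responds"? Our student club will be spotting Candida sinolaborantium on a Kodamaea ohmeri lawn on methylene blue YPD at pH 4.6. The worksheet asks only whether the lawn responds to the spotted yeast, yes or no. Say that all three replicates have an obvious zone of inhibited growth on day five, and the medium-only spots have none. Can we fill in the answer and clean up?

Yes, you can. The trouble with day-five scoring comes when a blank plate is called "no response." For example, K. ohmeri LESF 1474 beside the Klus killer Saccharomyces cerevisiae DSM-70459 shows no clearing or staining, but later forms a white halo rich in elongated cells.

Your plates would already be positive, because inhibition is a response. C. sinolaborantium does also cause a halo on K. ohmeri, but it comes with inhibition that normal scoring catches, and seeing it would not change your answer. Tick "yes," note the inhibition, and dispose of the plates.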